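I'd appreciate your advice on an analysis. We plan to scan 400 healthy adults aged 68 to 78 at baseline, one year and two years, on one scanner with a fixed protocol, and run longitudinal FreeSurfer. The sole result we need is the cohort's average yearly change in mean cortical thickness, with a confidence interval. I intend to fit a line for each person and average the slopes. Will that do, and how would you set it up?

Your target is the cohort's average rate, and for that your plan is right.

Two years of mean thickness causes trouble when the aim is to tell individuals apart, for example to identify fast decliners or relate their rates to a risk factor. In healthy older adults, individual structural slopes over that interval have a reliability of roughly 0.25, and averaging across the cortex helps little. Such questions call for six to eight years.

You are averaging across people, whose independent measurement errors do shrink as the sample grows. Even if everyone thinned at exactly the same rate, so that the reliability of individual differences was zero, you could estimate that shared rate well. I would proceed as follows.

1. Keep the acquisition fixed as planned, with your routine scanner quality checks.
2. Process each person's visits together in the longitudinal stream, and apply image quality rules set before anyone sees the slopes.
3. Extract mean thickness at each visit, combining the hemispheres in the same way throughout.
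4. Regress each person's thickness on the actual time since baseline in years. For percent per year, divide the slope by that person's average thickness and multiply by 100.
5. Average the slopes, and calculate the standard error as their standard deviation divided by the square root of the number of people. With 400 participants, that is one twentieth of the standard deviation.
6. Form the 95% interval as the average plus or minus 1.97 standard errors. The observed spread already includes random measurement error, so the interval needs no reliability correction.
7. Report the estimate and interval along with the ages of the participants and the number who completed each visit.

Go ahead with the three annual visits and the average of the slopes.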